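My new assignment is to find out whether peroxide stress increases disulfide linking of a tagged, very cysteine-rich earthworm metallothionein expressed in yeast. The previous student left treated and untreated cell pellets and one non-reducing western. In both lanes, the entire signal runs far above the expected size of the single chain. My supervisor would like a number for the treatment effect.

I should compare the two cultures over increasing amounts of reductant and take my number from partly reduced samples. Untreated protein already runs wholly as oligomer, leaving no room for an increase. Extra bonds should still make it harder to dismantle.

I'll break the cells in reductant-free buffer with 100 mM N-ethylmaleimide, then try 0, 1, 4, 10 and 30% β-mercaptoethanol in SDS, matching protein concentration, timing and heat. Our usual 4% may only do part of the job on this protein. Each dose gets neighboring treated and untreated lanes, with the zero pair spaced away from the reductant, and the wells stay on for transfer.

My number is oligomer/(monomer + dimer + oligomer), measured in fresh cultures at one dose chosen because untreated cells show both forms. The approach is not well validated, so I want to see monomer climb with dose and a consistent direction of effect. I'll label it resistance to reduction, since it doesn't describe the proportions in living yeast.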